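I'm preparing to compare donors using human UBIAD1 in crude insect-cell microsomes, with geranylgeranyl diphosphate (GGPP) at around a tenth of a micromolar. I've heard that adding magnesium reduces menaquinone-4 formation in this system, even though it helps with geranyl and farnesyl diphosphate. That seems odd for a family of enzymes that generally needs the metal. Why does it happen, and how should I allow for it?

What catches my eye is that you have very little GGPP in a crude membrane mixture. Magnesium might make it less available, either by aggregating it or by activating other enzymes that consume it. The longer chain might also need less help from metal to bind, though that alone wouldn't produce suppression. None of these is an established cause. Your microsomes can also contain residual magnesium, so unsupplemented activity is compatible with a metal requirement.

Start by confirming the direction, as it isn't consistent across labs. Purified, desalted enzyme from yeast is stimulated by magnesium and sodium at 10 µM GGPP, and its optimum is pH 7.0.

Run each donor with 0, 0.1, 1, 10 and 30 mM added MgCl₂, and check pH 7.0 against 8.5. Then replace the MgCl₂ with NaCl of matching ionic strength. If the change persists, it isn't specific to magnesium.

You can choose buffers without knowing the mechanism. Begin with none added for GGPP, supplement the shorter donors, and set the final concentrations from your curves.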